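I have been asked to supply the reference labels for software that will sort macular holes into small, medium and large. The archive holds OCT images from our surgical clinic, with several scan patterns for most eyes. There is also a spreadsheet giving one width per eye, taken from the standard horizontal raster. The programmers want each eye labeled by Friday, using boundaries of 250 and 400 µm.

Copying that spreadsheet would teach the software to undersize. Each label needs the narrowest gap within the hole's widest meridian, which lies off horizontal roughly three times in four. Standard rasters therefore read about 50 µm low, dense ones probably less, and holes just beneath a boundary often belong above it.

I'll pull the centered radial scans, choose the widest section, and measure its waist parallel to the pigment epithelium. Raster-only widths get marked as approximate lower bounds. Since evidence for that offset is limited, I'll check our own mean radial-minus-horizontal difference.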